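After a high dose of the inhibitor FDI-6, a cultured cell can have a plainly visible body and no nucleus that shows with Hoechst dye. Nobody knows why. Software that finds cells by their nuclei skips it, and so understates nuclear damage.

Likewise, when the brain's microglia develop without the actin regulator Arp2/3, some lose much of their identifying protein, CD11b, for unproven reasons. Routine sorting risks discarding the most altered cells. In both cases, the experiment changes the trait that admits a cell to the analysis.

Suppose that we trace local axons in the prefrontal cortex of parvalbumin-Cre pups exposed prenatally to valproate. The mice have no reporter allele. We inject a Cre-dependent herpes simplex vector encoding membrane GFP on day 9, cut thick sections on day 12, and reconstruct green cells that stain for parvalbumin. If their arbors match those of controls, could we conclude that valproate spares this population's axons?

Admission again depends on a trait that treatment can alter, and such rules tend to select the least affected cells. Parvalbumin corresponds to the nuclear stain and to CD11b. Valproate suppresses it in some neurons, so normal arbors would tell us only about the remainder.

Here, however, the missing cells may already be green. Neurons that recently lost detectable parvalbumin transcript and protein can still contain Cre, perhaps because it outlasts transcription. A prompt, fast vector can therefore label them without a reporter allele. The duration of this access is unknown, so proceed as follows.

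1. Stain treated and control day 9 tissue for Cre with parvalbumin protein, and separately with its transcript.
2. Look for a larger marker-negative share of Cre-positive cells after treatment, with stable Cre totals. This indicates that affected cells are accessible.
3. Check leak by injecting Cre-negative pups.
4. Choose cells for reconstruction by GFP alone, and classify them by parvalbumin afterward.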